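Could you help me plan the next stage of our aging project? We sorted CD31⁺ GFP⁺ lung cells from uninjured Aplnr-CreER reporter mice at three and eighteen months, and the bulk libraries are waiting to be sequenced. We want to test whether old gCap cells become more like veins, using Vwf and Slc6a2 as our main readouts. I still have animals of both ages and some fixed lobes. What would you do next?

First establish which cells supply those transcripts. Your libraries are gCap-enriched, but the driver also reaches veins and arteries, including large ones. Expect a few percent of labeled cells there. Imaging may undercount tiny vessels, and sorted purity has not been measured. Gpihbp1 will not help, as it extends into labeled venules.

Old gCap cells really can raise Vwf and Slc6a2, but recovering more venous cells would produce the same bulk result. I would separate these explanations as follows.

1. Localize both transcripts in your fixed lobes at each age, scoring reporter-positive capillaries separately from venules and larger vessels. This matters most for your claim.
2. With the remaining animals, try CD157 exclusion followed by Kit-high selection. These stains need validation, so include fluorescence-minus-one controls and keep the parent and discarded fractions.
3. Judge depletion using several markers you did not sort on, including venous Amigo2 and arterial Gja5. Residual Vwf or Slc6a2 alone does not prove contamination in old mice.
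4. If separation is poor, sequence single cells and compare computationally selected gCap cells between ages.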